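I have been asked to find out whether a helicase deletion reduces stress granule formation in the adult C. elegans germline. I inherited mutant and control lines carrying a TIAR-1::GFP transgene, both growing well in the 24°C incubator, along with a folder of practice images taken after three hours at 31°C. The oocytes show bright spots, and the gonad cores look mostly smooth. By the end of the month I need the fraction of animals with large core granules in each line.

The natural first move is to heat them harder until the controls respond. But these worms grew up at 24°C, which nearly abolishes large core granules while sparing those in oocytes. With the control already near zero, I could never see a reduction in the mutant.

So I will raise both lines, fed, at 20°C from hatching and log the real incubator temperature. I cannot assume that cooling the existing adults overnight will do. If the transgene silences, I will use a knock-in or stain for CGH-1.

I will pick mid-L4s, wait 18–20 hours at 20°C, and put sealed, seeded plates in a 31°C bath for three hours, keeping unheated siblings at 20°C. Imaging follows immediately. Each core gets scored as large, small or none against cutoffs from heated and unheated 20°C pilot animals, leaving out perinuclear P granules and tallying oocytes separately.

Roughly nine in ten heated controls should have large granules. The rearing effect rests on limited evidence, so I will heat one 24°C plate alongside to check it here.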